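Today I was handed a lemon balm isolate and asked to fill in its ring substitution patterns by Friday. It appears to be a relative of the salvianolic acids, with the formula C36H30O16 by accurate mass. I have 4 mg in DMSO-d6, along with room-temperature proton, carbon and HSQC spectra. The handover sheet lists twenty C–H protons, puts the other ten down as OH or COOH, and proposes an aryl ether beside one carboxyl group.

I first need to know where that ten came from. If it is just thirty minus twenty, it proves nothing. This family can lose individual aromatic or oxymethine peaks to broadening in an otherwise sharp DMSO-d6 spectrum, so I have at least twenty C–H protons. Calling a hidden one a hydroxyl could put an extra substituent on a ring. The carbon and HSQC data may share the blind spot.

I will check for unpartnered couplings, since a doublet of doublets near 8 and 2 Hz needs a meta proton somewhere. Then comes the essential experiment: I will put a few microlitres of D2O into the tube, rerun it and count again, including anything new, however broad.

If gaps remain, I will book HSQC and HMBC at about 328 K and take carbon shifts from the cross-peaks. Those conditions rest on little evidence, so I will overlay the spectra and adjust, with methanol-d4 as a fallback. The substitution patterns can wait until I can justify all thirty hydrogens.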